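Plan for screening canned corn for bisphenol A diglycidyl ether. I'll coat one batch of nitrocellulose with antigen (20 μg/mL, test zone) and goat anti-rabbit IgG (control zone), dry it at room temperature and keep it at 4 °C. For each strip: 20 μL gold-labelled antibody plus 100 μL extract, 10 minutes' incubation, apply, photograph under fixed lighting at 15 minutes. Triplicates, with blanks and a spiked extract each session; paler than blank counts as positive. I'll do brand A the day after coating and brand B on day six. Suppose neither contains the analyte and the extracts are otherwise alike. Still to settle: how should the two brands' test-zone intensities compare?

In this competitive format, analyte occupies the gold-labelled antibody and prevents its capture at the test zone. With no analyte and otherwise similar extracts, the same amount of free antibody reaches each strip. Volumes, timing, lighting and coating batch are fixed, leaving five extra days of storage as the main difference between the brands.

The coated antigen could deteriorate in that time, giving brand B a paler zone that resembles a positive. However, proteins dried onto nitrocellulose generally keep their binding activity for weeks to months when cold and dry, and recognition of a small hapten depends little on its carrier remaining folded. A visible change would need a signal loss of roughly 10–20%, which is unlikely over five days. Sealing the strips with desiccant and warming them before opening prevents condensation, the likeliest cause of damage.

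The design also protects the call if some fading does occur. Brand B is judged against day-six blanks on equally old strips, so any loss in the coating or gold conjugate lowers sample and blank together. A false positive from ageing would require the sample strips to fade more than blanks stored beside them, and there is no reason to expect that. The spiked extract confirms that inhibition still works in each session, while the control zone confirms that the conjugate has flowed.

The two brands should therefore give strong test zones of essentially equal intensity, within the scatter of the triplicates, with clear control zones. Each should match its own session's blank, prepared in comparable analyte-free extract, and read as negative, while the spiked extracts should be paler. Testing on days one and six is sound as planned, with “paler” meaning a difference beyond ordinary strip-to-strip variation.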